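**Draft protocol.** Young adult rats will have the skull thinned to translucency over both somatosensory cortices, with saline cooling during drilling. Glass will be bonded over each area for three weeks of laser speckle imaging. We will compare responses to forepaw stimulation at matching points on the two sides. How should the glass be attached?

**Comments.** The bond will be part of the optics, and cannot be reworked once solid. Materials that begin setting as soon as they are applied may leave too little time to remove air, and some flaws emerge only as they dry.

In intact mouse skull windows, cyanoacrylate and methacrylate can leave permanent blind patches in this way. I suspect the same here, where a patch would read as low flow and could suggest a false asymmetry.

Try NOA61, because it lets you remove defects before triggering the cure with UV. Results are mixed across labs even in mice, and thinned bone may give less protection from curing heat, so begin with a pilot.

1. Find the shortest exposure that solidifies a spare drop, and measure its warming.
2. Apply a small central drop to dry bone without chemical clearing, lower the glass, and fill from its edges.
3. Clear all bubbles under a microscope, cover the eyes, and cure.
4. Map obscured area and vessel visibility immediately and weekly. Adopt the method if both sides stay readable for three weeks.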